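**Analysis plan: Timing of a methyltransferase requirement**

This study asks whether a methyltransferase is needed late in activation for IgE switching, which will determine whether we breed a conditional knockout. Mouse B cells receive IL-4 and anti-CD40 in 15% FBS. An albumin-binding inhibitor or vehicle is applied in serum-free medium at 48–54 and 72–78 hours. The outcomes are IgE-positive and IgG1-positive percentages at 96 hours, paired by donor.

**Baseline.** Serum withdrawal removes glucocorticoids and lowers IgE by itself, so a simple vehicle comparison would test the enzyme in an already weakened response. IgG1 is largely unaffected and will not be used to qualify the medium.

**Calibration.** Each donor will supply continuous-serum cultures (C), unsupplemented serum-free cultures (U), and cultures given corticosterone during both windows (S). Doses will bracket 100 ng/mL, an effective but unoptimized starting point. Stimuli, solvent and washes will match. We will select the dose for which IgE recovery, (S − U) / (C − U), is closest to one.

**Measurement.** Cells will receive 0.1% trypsin for one minute to remove receptor-bound IgE, followed by cold serum, fixation and intracellular staining.

**Primary contrast.** We will estimate within-donor differences between inhibitor and vehicle for each isotype, with the selected steroid dose in both arms.

**Decision.** Lower IgE will support breeding, although it will not predict baseline IgE in animals. A weaker effect in parallel steroid-free wells will suggest that the inhibitor interferes with glucocorticoid support.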